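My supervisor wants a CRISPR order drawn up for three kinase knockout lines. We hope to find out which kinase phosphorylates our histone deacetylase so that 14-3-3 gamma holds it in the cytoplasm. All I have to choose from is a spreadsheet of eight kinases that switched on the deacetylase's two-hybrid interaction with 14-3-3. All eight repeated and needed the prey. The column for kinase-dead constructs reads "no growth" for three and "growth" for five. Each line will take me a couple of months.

Most people would order guides against the three whose dead constructs failed, and the numbers fit temptingly well. But I could spend months without touching the right gene. Any of the other five might both phosphorylate the deacetylase and clamp it to 14-3-3, with the clamp alone sufficient for colonies. Those five are still open questions, and the first three need confirming too.

Before ordering, I will run all eight through transient transfections in human cells. Each gets three conditions, namely deacetylase with active kinase, with dead kinase and with empty vector, blotted to check that expression matches. I need two numbers per condition. One is phosphoprotein stain over total protein for the immunoprecipitated deacetylase. The other is the share of input deacetylase that sticks to immobilized recombinant 14-3-3.

A kinase becomes eligible for knockout if its active form pushes both numbers past both controls, outside replicate noise. If more than three qualify, yeast behavior can help rank them. The rest go down as "not detected", because one site can escape the stain. The knockouts will then test whether the endogenous enzymes matter.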